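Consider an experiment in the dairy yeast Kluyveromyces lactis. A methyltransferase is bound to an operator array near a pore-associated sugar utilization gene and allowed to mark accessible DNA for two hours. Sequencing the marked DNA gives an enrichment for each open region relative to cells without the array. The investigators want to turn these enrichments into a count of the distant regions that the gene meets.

Start with one region. If it encounters the array at rate k, and each encounter leaves a stable mark with probability p, the fraction marked after time t is f = 1 − exp(−pkt). The region is counted only when f rises detectably above background.

Next, fix the chromosome to a pore at a distance L along the DNA from the array. A small L confines the array, making k nearly zero for remote regions outside its reach. A larger L brings more of them within range. Flanking DNA travels with the array, so its k stays high regardless.

It follows that the count depends on L, that the closest insertion can undercount badly, and that local enrichment cannot reveal the loss.

The model supplies no scale, and restricted motion remains an inference. In budding yeast, going from under 3 kb to 6–9 kb raises counts several-fold or more. Therefore, map attachments on both sides, set the nearest at 7–9 kb, and state L with each count. Because that scale is unverified in K. lactis, include a 2 kb array to test it.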